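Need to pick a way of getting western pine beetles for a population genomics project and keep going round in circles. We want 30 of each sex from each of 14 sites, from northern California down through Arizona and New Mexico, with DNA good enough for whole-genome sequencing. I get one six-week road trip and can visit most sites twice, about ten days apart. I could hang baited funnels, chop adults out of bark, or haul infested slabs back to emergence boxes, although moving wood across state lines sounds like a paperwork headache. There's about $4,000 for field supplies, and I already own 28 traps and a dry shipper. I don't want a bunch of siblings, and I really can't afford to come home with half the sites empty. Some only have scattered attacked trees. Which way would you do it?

I would use baited funnels, with bark chopping as insurance. Traps draw from many broods, even where attacked trees are scattered, whereas slabs yield siblings and paperwork.

Run two regional loops of seven sites, with four traps per site, during summer flight. Space traps several hundred metres apart and at least 20 to 30 metres from live pines to limit spillover attacks. Use exo-brevicomin, frontalin and myrcene in California. Southwestern populations, now often treated as Dendroctonus barberi, respond better with alpha-pinene and may prefer endo-brevicomin, so confirm the lure with regional Forest Health staff when arranging permission. Even a lure sold for the region can be a poor match, so ask what local beetles produce. Where that is uncertain, carry the components separately, split each site's traps between the standard lure and the likeliest local blend, and use whichever catches more of the scarcer sex at later sites nearby. Allow for two species in your analysis.

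Fill cups with undiluted propylene glycol, shield them from rain, and transfer catches to cold 95% ethanol, changing it once. Ten days usually leaves DNA suitable for short reads, but test this before leaving. For long reads, freeze live beetles from dry cups in the shipper, and arrange nitrogen refills. Your budget should cover lures and supplies comfortably.

At sites you can visit only once, or where catches are poor, trap overnight and chop colonising adults from fresh attacks, taking one pair per gallery across several trees. Identify and sex beetles before leaving each site, since lures can also draw other Dendroctonus. Sex them using the male's frontal tubercles and the female's pronotal ridge. Keep about 50 of each sex, drawn across traps, and screen for relatives after sequencing.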